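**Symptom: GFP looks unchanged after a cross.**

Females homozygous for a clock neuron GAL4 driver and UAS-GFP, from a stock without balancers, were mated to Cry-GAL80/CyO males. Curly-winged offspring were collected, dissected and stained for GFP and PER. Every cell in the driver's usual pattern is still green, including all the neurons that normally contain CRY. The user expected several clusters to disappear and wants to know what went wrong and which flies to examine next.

The curly wings show that these offspring inherited CyO from their fathers instead of the GAL80 chromosome. This is an ordinary selection error. Neurons can stay green despite GAL80 when a strong driver makes more GAL4 than the repressor can bind, but that requires the repressor to be present. These flies have none, so their unchanged pattern says nothing about its strength and gives no reason to increase its dose. Collect straight-winged siblings and repeat the staining, keeping the curly-winged brains as controls.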